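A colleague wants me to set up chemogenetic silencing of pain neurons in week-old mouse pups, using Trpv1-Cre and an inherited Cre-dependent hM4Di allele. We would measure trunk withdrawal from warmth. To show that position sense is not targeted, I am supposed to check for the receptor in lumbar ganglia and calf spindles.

I need to examine the trunk too. Trpv1-Cre recombines in some proprioceptors serving back muscles, so they could carry hM4Di while calf spindles look clean and lumbar labeling looks negligible. I will map an Ai14 cross at one week, looking for labeled parvalbumin cells in thoracic and lumbar ganglia and labeled VGLUT1 boutons on ChAT-positive neurons in both motor columns. Next I will check the receptor in thoracic proprioceptors and erector spinae endings against Cre-negative littermates. If it is there, I will describe the silencing as targeting back proprioceptors as well.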